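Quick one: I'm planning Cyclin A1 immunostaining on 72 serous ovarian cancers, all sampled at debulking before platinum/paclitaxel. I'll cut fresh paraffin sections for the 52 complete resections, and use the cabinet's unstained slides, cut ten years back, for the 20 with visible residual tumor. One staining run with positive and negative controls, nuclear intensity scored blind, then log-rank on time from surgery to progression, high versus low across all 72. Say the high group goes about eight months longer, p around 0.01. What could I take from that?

If that result proved wrong despite a perfect staining run, I would look at what happened to the sections beforehand. Cut paraffin sections lose antigenicity through oxidation and moisture much faster than tissue in blocks, and nuclear antigens are often vulnerable. Your run controls won't have shared that storage, and blind scoring can't correct it. I can't give the exact loss for this epitope, but substantial fading after ten years in a cabinet is likely.

Every old slide also belongs to a patient with residual tumor, one of the strongest predictors of early progression. Pooling surgical outcomes only confounds the comparison if staining tracks them, and your slide allocation creates exactly that link. If most of those 20 score low, they could make up roughly half of your low group. Since residual disease can shorten time to progression by many months to a year or more, that could produce much or all of your gap. The p value offers no protection against this bias.

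You couldn't conclude that Cyclin A1 predicts outcome or chemotherapy response. The likeliest reading is that faded slides put the poorer-prognosis patients in the low group. Recut those 20 from their blocks, stain all 72 together on fresh sections, and stratify by residual disease. If the blocks are gone, analyze the 52 complete resections alone, with the cutoff defined independently of the old slides. An association that persisted there would be worth pursuing.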